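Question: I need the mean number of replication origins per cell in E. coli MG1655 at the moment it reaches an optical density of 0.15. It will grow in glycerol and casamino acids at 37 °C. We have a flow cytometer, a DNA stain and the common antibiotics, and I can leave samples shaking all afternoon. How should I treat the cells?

Best answer: You will let replication finish and count chromosomes, so you'll be inferring an earlier state from material that has had time to react. Such material tends to lose its original form and accumulate later ones. Chemists meet this when a trifluoromethyl group occasionally becomes a carboxylic acid during weeks of crystallisation, leaving handsome crystals of a different compound.

For you, the later form is a cell that initiates after treatment and finishes with eight chromosomes instead of four. Your histogram would look excellent, and its mean would be too high.

Which drug limits this has to be learned by experiment. Although chloramphenicol stops translation almost immediately, it can allow initiation for longer than rifampicin, probably because transcription helps origins fire.

So add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together, shake for about four hours, and average the chromosome numbers over all cells. Findings on chloramphenicol aren't unanimous. Before substituting it, test both drugs on halves of one culture, each with cephalexin, and meanwhile regard its count as a ceiling.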